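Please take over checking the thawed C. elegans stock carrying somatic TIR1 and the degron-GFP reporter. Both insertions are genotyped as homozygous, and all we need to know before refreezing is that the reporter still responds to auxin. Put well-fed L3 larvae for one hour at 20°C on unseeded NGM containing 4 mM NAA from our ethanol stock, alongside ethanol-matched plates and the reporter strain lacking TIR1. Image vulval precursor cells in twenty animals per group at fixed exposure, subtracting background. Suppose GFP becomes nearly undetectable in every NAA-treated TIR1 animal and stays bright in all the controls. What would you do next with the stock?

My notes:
I need to know only whether this thaw still degrades its reporter when given auxin, so the issue is whether anything else could make the vulval precursor cells go dark. NAA at 4 mM is a substantial dose of a weak acid, and GFP dims when cells acidify. But the reporter strain without TIR1 stays bright under the treatment, which argues against quenching or general toxicity. The ethanol could stress the larvae, yet the matched plates carry the same amount and those animals stay bright too.

Unseeded plates mean an hour without food, which can reduce translation and begin to slow development. That is far too brief to clear an existing pool of GFP, and the controls go equally hungry. The lack of bacteria might have reduced uptake by feeding, but that would weaken the response, and here it is nearly complete in every animal.

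Imaging can bleach GFP, and these small cells are easy to miss in focus. Neither would plausibly single out all twenty treated TIR1 animals while sparing every control at the same exposure. Gut autofluorescence could blur a small residual signal, but I don't need to distinguish ninety from ninety-nine percent depletion. Similarly, TIR1 can cause some degradation without auxin, but the ethanol group is bright, so plenty of reporter remains to respond.

Genotyping alone would have left open whether either transgene had been silenced. Bright controls show that the reporter is expressed, and loss that requires both NAA and TIR1 shows that the degradation machinery works. With both insertions homozygous and twenty of twenty responding, I see no hint of a mixed population worth cloning out. Other tissues and detailed kinetics lie beyond what I was asked to establish.

I'm very sure the stock responds as it should. I'll expand it from the untreated maintenance plates, refreeze freshly starved L1 and L2 larvae by our normal method, and enter the result in the strain record. It needs no further auxin testing.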